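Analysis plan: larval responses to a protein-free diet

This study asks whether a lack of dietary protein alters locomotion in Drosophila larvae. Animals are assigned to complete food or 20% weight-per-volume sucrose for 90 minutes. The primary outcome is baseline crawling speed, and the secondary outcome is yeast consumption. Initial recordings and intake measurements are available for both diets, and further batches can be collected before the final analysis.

The deprivation medium is about 0.58 M, sufficiently concentrated to cause osmotic water loss. A two-diet comparison therefore confounds thirst with protein hunger, even if yeast consumption rises.

The deciding analysis will use an added group that receives plain water for 15 minutes after sucrose. We will estimate its speed difference from time-matched fed and continuous-sucrose groups, with confidence intervals. All rinses will be short and uniform. A return to approximately fed speed is anticipated and will be interpreted as an effect of water balance, since protein remains absent. Any residual elevation will be described as possibly nutritional.

Water intake will serve as a check on thirst, with a roughly twofold rise expected after sucrose. Yeast consumption will have a separate restoration control, consisting of complete food with 20% sucrose. Normal consumption there will support a protein-specific appetite, but will not be used to explain speed.

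Conclusions will cover only this exposure and these outcomes. Dehydration will be reported as inferred, and effects of elevated hemolymph glucose will remain possible.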